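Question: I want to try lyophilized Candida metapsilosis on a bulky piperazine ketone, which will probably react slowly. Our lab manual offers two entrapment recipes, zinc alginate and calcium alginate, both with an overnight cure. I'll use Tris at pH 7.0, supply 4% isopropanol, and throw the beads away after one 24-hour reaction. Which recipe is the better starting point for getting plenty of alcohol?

Best answer: Those recipes differ in a building material that the cells cannot get away from. When a catalyst is embedded in something, the composition of that something can help determine its output, whether chemically or by controlling access. Slow substrates are where this is most likely to cost product.

Yours is such a substrate, so defaulting to calcium because it sounds gentler could make your yeast look poorer than it is. Its close relative Candida parapsilosis can give appreciably more alcohol from slow piperazine ketones in new zinc beads, even after a long cure. Zinc becomes the worse choice there when beads are recycled repeatedly. Support for a zinc-containing reductase is one proposed reason, but the evidence comes from one strain, and your species may rank the ions differently.

As yours is a single use, begin with zinc and keep a calcium control. Divide one cell slurry between the two chilled chlorides at 2% w/v, leave for 12 hours, and rinse three times in Tris. Shake equal loadings with 10 mM ketone at 30 °C, sampling through 24 hours. Stay with zinc if it leads and the enantiomeric excess is acceptable.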